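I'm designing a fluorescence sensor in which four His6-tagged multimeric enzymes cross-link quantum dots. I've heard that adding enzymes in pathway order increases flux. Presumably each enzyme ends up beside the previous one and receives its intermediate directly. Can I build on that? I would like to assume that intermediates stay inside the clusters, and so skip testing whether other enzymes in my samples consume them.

That explanation is possible, but it isn't established. Order may affect where enzymes sit and how they pass intermediates along. It may instead decide which enzymes get the limited particle surface, where some work faster. Higher flux therefore doesn't show that intermediates are protected.

The practical effect is firmer. With seven E. coli glycolytic enzymes on CdSe/ZnS nanoplatelets, forward addition beats premixing and backward addition loses to it. Timing alone can't explain that, since both directions take equally long. Still, labs get differing results, and your sensor uses another cascade, so check it.

Add a quarter of your dots to buffer, then enzyme one, mix gently and wait 10 minutes. Repeat for enzymes two through four. Portioning like this is known to help with 4 nm dots. Finish with at least 3 hours in the dark at 4 °C. Compare against matched premixed, reversed and unportioned forward assemblies, three independent preparations apiece, and a no-dot control.

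Start with pathway order, and keep your interference tests.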